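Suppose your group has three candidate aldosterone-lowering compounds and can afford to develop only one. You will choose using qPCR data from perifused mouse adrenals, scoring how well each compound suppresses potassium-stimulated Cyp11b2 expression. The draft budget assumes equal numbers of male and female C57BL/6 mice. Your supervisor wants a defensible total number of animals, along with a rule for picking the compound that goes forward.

Change that order to females before you calculate anything. A power calculation assumes there is an effect to find. Female fragments roughly double Cyp11b2 after 90 minutes at 5 mM potassium, while you should expect male fragments to stay where they started. Mix them equally and you could halve the average effect, which would take about four times as many mice to detect, even before counting the extra scatter.

Next, get your variance from a vehicle-only pilot. Take about six eight-week-old females and feed them chow below 0.02% potassium overnight. We keep that step because the working recipe includes it, though we don't know that it is needed. Clean and quarter the adrenals, and perifuse each gland separately at 37°C and 0.15 mL/min in carbogen-gassed medium. Give them 30 minutes at 3 mM potassium, then an hour with vehicle. With vehicle still flowing, take one gland to 5 mM for 90 minutes and leave its partner at 3.

Normalize each Ct to your reference gene, then subtract control from stimulated. That is the animal's ΔΔCt, and 2^(−ΔΔCt) is her fold change. You want about minus one cycle. If you get zero, check the animals' sex and their food first.

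Now you can budget. For 80% power, you need roughly 16s²/d² mice per group, where s is the pilot's standard deviation and d is the difference you care about. If both were half a cycle, that would be sixteen. Three compounds, vehicle, and a 10 nM tacrolimus control to abolish induction would then need eighty mice, plus the pilot. Correcting for multiple comparisons or separating close candidates takes more.

Run every group on the same schedule, and favor the compound that most convincingly moves ΔΔCt toward zero relative to vehicle.

Finally, the evidence on males is slim, and you can test other stimuli with females alongside. Don't conclude that your drug would work only in women, since adenoma tissue from men can respond to potassium.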